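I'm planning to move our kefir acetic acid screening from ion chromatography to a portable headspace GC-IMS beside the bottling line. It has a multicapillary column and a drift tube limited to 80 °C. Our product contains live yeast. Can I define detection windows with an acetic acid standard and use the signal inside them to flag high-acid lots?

First establish what enters those windows. Your product can contain ethyl acetate and diacetyl, which between them imitate three acid peaks on one 5%-phenyl GC-IMS setup. There, even hundreds of mg/L of acid in kefir can give no detectable signal. Performance differs between labs, so find out whether your portable unit shares either problem.

Inject each of the three compounds alone and compare their positions. Then run similar lots with acid levels known from ion chromatography. If a lot's peaks are missing from others with equal or greater acid, provisionally reassign only those matching your ester or diacetyl standard.

Also run a pH-matched pair from one bottle, with the acid doubled in one vial. Discard windows that show no increase, and require the rest to be free of overlap.

Heating to about 120 °C to move diacetyl away is beyond your hardware. If either compound overlaps, try a polar column and repeat these checks. Keep flagging lots by ion chromatography, and switch once you have a window that is clear and responds to acid.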